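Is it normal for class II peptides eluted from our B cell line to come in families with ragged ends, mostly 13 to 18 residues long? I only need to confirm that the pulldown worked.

Yes, that's just what a successful class II pulldown looks like. The groove is open at both ends, so peptides sharing a nine-residue core are trimmed to different lengths, giving nested families that usually peak around 15 residues. Some shorter peptides and a tail into the low twenties are normal too.

What you have is enough to carry on. If you'd like a record of the quality, these checks need only your existing data:

1. Plot the lengths of unique peptides. A broad hump at 13 to 18 is right, whereas a sharp extra peak at nine suggests some class I carryover.
2. Look at the source proteins. B cell lines typically give plenty of membrane, endosomal and lysosomal proteins, HLA fragments and invariant chain peptides, including CLIP. Some cytosolic proteins and bovine serum peptides are also expected.
3. If you know the line's class II type, run the peptides through NetMHCIIpan or MixMHC2pred. Most should be predicted binders for the molecules your antibody captures, although predictions are generally better for DR than DQ. Without a typing, GibbsCluster should reveal a few clear motifs.

The motif check is the most informative of these, because ordinary protein degradation can also produce ragged ladders, but won't enrich for your alleles' anchor residues. There's no need to repeat the pulldown or run a blot just to confirm it.

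When you compare samples later, group each family by its shared core so that length variants aren't counted as separate epitopes. Keep this run's cell number, antibody amount and peptide count as the benchmark for your next prep.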